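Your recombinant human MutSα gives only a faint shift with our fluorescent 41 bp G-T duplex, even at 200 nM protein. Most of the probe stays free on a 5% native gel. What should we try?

My best bet is that the complex is falling apart in the gel, since active MutSα should shift most of a G-T probe well below 200 nM. I would work through the possibilities in this order.

1. Make the conditions gentler. Use a 4% gel (37.5:1) in 0.5× TBE, prerun it, and run at 4 °C and about 8 V/cm for 45 to 60 minutes. Load in glycerol without tracking dye. If you see smearing, try Tris-acetate with 5 mM magnesium acetate and no EDTA in both gel and tank.

2. Check the binding mix. Leave out ATP and ATPγS, which make MutSα slide off the ends of a short duplex, and omit competitor DNA initially. Try 5 nM probe with 0 to 200 nM protein in 20 mM HEPES pH 7.5, 5 mM MgCl2, 1 mM DTT, 0.1 mg/ml BSA and 5% glycerol for 15 minutes on ice. Keep total salt at 50 to 100 mM, counting what comes in with the protein.

3. Confirm that the probe is annealed. Run the labeled strand alone beside it, because single strands can pass for free duplex. If necessary, reanneal with a 1.2-fold excess of unlabeled strand, cooling slowly from 95 °C.

4. Consider loss of protein activity. Thaw a fresh aliquot on ice, dilute it just before use in buffer containing BSA, and avoid vortexing. Fluorescence stuck in the wells suggests aggregation.

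The quickest way to separate these is fluorescence anisotropy on the same titration, if you have a suitable reader. Good binding in solution points to the gel, while poor binding points to the buffer, probe or protein. Include a matched G-C duplex, and once you have a shift, add back unlabeled homoduplex to confirm specificity.

If a fresh aliquot still fails with a verified duplex, send us the lot number, buffer recipe and gel image so we can look into the protein itself.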